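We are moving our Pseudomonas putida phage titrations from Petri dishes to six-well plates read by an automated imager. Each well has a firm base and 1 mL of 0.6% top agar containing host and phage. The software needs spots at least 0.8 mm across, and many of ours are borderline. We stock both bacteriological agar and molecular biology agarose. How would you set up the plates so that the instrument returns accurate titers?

The usual move for imaging is to pour dilute agarose for its clear background, but this can cost you the very spots you need to detect. Compared with equally dilute agar, it can produce fewer plaques, with diameters halved or worse, probably because phages spread less easily through its stronger gel. Keeping 0.6% agar and adjusting the software is also risky, as that overlay can itself depress titers severalfold.

Build the assay around plain agar at 3 g per liter of broth (0.3%), on a 1.5% base. Support for this choice is limited and comes from deeper layers in dishes, so test it in your wells.

1. Prepare 0.2%, 0.3% and 0.5% agar, and load duplicate wells of each from shared dilution tubes. Do three independent rounds without varying the cell density, volume per well or incubation. If yours is a jumbo phage, with a genome above 200 kb, add agarose at around 0.15%, which can help such phages.
2. Leave the plates flat for half an hour at about 20 °C, and wait longer for 0.2%. Keep them upright in the incubator if the gel could slide.
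3. Image them with a ruler for scale, measure well-separated plaques, and check the automated counts by eye. Use PFU/mL = count ÷ (mL of diluted phage added × dilution).
4. Compare the log titers and identify where reducing the agar stops bringing a gain. This matters more than how crisp the images look. It marks the best recovery in your format, though some infectious particles may still go unseen.
5. Among the recipes on that plateau, take the softest that sets consistently without letting plaques merge. That will often be 0.3%. If the camera needs larger spots, consider 0.2% with fewer plaques in each well.

Then lock the recipe, and avoid pooling the new titers or diameters with your 0.6% records.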